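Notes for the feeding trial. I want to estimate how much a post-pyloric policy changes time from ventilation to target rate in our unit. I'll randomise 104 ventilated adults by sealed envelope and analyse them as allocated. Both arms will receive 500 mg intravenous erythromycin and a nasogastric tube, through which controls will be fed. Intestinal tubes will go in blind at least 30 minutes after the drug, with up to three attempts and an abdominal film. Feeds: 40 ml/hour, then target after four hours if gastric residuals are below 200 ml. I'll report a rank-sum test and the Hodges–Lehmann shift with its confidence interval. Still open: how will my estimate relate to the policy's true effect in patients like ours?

Let's follow one patient's clock. It starts at ventilation and runs to the envelope, where we could draw a sicker or older group by chance. With 52 per arm, a typical imbalance is about 0.2 standard deviations of a baseline variable, and only part of that carries into feeding time. It favours neither arm, and our confidence interval already allows for it.

Next, both arms get erythromycin and a nasogastric tube. The intestinal arm then spends time waiting, attempting placement and obtaining a film. Some placements fail, but those patients stay in their allocated arm. Feed delivered beyond the pylorus largely escapes the gastric aspirate, so passing the residual check may be easier. All of these are real consequences of the policy and belong in our estimate.

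Finally, the clock stops at target rate, unless death or extubation comes first. Dropping those patients could bias us if they were numerous and differed between arms. With target reachable four hours after feeding starts, we expect few, and we can specify their ranking beforehand, with deaths ranked worst.

So we should get an approximately unbiased estimate of the policy's effect in patients like ours, with a 95% interval covering the true shift about 95% of the time. As a rough guide, that interval will extend 0.4 standard deviations of feeding time either side. The Hodges–Lehmann figure is the median of all between-arm pairwise differences, so we read it as the typical change in hours, placement delays and failures included.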